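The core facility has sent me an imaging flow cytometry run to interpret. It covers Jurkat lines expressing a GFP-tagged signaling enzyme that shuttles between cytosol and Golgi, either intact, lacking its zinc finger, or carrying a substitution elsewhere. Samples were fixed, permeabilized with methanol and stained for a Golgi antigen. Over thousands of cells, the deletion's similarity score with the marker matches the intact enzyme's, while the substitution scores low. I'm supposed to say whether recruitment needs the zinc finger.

What catches my eye is methanol on an enzyme with a soluble pool. The similarity score compares patterns in whatever fluorescence survives. If free enzyme washed out, a small Golgi remnant could correlate beautifully with the marker, and thousands of events would only make the wrong answer precise. I can't lean on the low-scoring substitution either. It might target just as well as the deletion in life, or have lost real binding during preparation.

I'll request a run of living cells, kept warm, with a live Golgi label and gates for comparable expression near the endogenous level. I'll make the mask from that label alone. After background subtraction, my readout will be 100 × integrated GFP inside the mask / integrated GFP across the cell, compared with intact enzyme and with GFP alone. If the cytometer can't capture the dim cytosol, I'll use a confocal.

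The evidence on processing is uneven across proteins, so I'll also fix an aliquot of each line to check ours. Meanwhile, I can only report that the deletion is detectable at the Golgi after fixation and its targeting efficiency is unknown.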